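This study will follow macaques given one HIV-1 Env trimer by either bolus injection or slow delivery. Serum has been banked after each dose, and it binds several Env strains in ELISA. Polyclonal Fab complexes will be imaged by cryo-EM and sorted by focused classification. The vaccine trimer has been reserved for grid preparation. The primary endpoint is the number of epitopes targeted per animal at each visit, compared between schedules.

The only reserved probe is the vaccine itself, which can leave conserved gp41 responses undetected even at cryo-EM resolution. We will therefore split every Fab sample between separate complexes with the vaccine trimer and a related, stable, serum-reactive trimer never administered. Conditions and particle counts will be comparable throughout. The endpoint will count each epitope seen on either probe once and will be treated as a minimum. Schedules will be compared per probe and on this union. Because supporting evidence is limited, important negatives will undergo competition assays.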